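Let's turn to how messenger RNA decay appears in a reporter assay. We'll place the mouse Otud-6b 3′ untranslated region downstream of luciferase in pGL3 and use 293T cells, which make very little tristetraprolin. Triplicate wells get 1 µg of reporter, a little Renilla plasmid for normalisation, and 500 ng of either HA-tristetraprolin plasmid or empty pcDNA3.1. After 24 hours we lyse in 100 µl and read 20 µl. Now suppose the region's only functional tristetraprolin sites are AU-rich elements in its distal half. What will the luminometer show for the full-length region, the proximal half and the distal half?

I expect tristetraprolin to bind the AU-rich elements and speed deadenylation, leaving less message and therefore less luciferase. Since the plasmids arrive together, little enzyme should accumulate before repression starts.

If I ended up misled, where would it have happened? Excess tristetraprolin might suppress the luciferase backbone regardless of insert. To hide the pattern, that would have to rival its action on high-affinity sites, which seems unlikely. It would also show itself, because the proximal construct shares the backbone and would fall too.

A less visible route is a change in Renilla, which would distort every ratio. But it would distort all three constructs alike, so it could not create a distal-specific effect, and I can check the raw counts.

I would therefore compare each construct's firefly-to-Renilla ratio with its own empty-vector value, since the inserts may have different baselines. Tristetraprolin should lower the full-length and distal signals to a similar degree, perhaps to a half or a third as a rough estimate, while the proximal signal stays near its control. That maps the response to the distal half, although light output alone does not measure a decay rate.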